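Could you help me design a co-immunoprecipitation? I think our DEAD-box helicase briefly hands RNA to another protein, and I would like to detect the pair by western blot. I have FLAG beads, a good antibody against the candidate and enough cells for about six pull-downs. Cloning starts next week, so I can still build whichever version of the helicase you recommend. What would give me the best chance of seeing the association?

Build the wild type. The usual suggestion is a motif II E→Q mutant, but unless it has been validated for your complex, it could cost you the partner. It traps Vasa with Siwi, yet DDX43 carrying it brings down less Ago3 than normal when no ATP is added. An RNA-binding assay would not warn you, because the DDX43 mutant clamps RNA in ATP.

1. Divide one batch of cells expressing the tagged helicase into three, and prepare a tag-only control for each portion.

2. Make a base buffer of 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors.

3. Lyse the first portion in base buffer with 1 mM EDTA and no magnesium or ATP. This is your starting condition. It improves recovery of wild-type Vasa–Siwi and DDX43–Ago3 in one silkworm cell line, and the benefit may extend to your pair.

4. Lyse the second with 5 mM magnesium acetate in place of EDTA, and the third with magnesium plus ATP or AMP-PNP. Do not skip the third. In ATP-depleted human nuclear extract, UAP56 and URH49 need added nucleotide to recover ALYREF, although ATP removes several other URH49 partners.

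5. Bind each lysate to beads for one hour at 4°C, then wash three times in its own buffer.

6. Blot for FLAG and the candidate. Subtract the matching control's candidate signal and divide by the recovered bait. The ratio ranks the buffers without explaining why one is better.

Blank lanes would not rule out an interaction. A clear band could reflect two proteins sharing an RNA, so you would need purified proteins to claim direct contact. For now, take the buffer with the highest ratio and run your replicates in it.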